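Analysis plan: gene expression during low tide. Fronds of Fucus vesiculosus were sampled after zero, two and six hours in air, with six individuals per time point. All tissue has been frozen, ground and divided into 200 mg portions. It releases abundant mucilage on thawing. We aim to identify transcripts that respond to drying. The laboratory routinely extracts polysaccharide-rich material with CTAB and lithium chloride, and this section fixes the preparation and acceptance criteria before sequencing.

Extraction will follow the routine CTAB procedure. That choice would need changing for an agar-producing red seaweed, where slow handling and precipitation can forfeit three quarters or more of the RNA obtainable by quick guanidine lysis and a silica column. Fucus, however, is a brown seaweed. Its abundant phenolics and viscous alginate are the likely reason that columns do poorly in this group, and CTAB is the appropriate starting point.

We will lyse the frozen powder in CTAB buffer, extract with chloroform without phenol, and precipitate the RNA with lithium chloride. Every preparation will receive DNase before libraries are made.

Because guidance for seaweeds rests on few species, and season and condition may affect recovery, three portions from one batch will be processed first. We will proceed if they meet the sequencing facility's input requirement and have a 28S/18S ratio of at least 1.0. Yield alone will not qualify a sample. Absorbance ratios should be near 2, but will be interpreted cautiously below about 80 ng/µL. All three time points will then be extracted identically.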